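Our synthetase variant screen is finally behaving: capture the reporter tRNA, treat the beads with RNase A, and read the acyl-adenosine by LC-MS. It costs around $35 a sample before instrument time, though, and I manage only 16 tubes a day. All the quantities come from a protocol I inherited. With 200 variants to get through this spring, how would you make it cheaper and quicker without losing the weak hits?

I'd move to a 96-well magnet plate and cut the beads, which are probably your main cost and often in excess in inherited protocols. In a small digest, surplus beads may also cost over half your signal, possibly by hindering RNase A.

Start with enough rated capacity for about 1.25 times your probe. The optimum may differ, so test half, once and twice that mass in triplicate, using your weakest real hit and an inactive variant. Then try reducing beads and probe together. Choose the lowest amount that separates the controls clearly, and keep it and RNA input fixed. Check signal before shrinking the digest, since that crowds the beads.

With a multichannel pipette, 200 variants plus controls fit in three plates, at about a day each. Keep everything acidic, add an internal standard, and compare acylated with free adenosine to correct for recovery. Put both controls on every plate and retest borderline variants with more input RNA.

Avoid pooling variants, since that dilutes weak hits. If beads still dominate the cost, trial a cheaper supplier.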